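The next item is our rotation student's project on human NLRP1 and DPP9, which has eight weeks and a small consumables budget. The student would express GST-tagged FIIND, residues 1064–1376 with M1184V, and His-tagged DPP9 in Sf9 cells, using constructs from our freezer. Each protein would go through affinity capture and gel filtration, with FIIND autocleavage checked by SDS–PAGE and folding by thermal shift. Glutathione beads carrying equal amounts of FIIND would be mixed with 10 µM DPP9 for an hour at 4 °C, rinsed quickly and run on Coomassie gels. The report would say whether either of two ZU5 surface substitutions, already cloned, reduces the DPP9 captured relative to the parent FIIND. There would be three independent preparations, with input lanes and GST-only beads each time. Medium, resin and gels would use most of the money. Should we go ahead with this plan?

A bead pulldown works best with an intact bait and a partner that stays bound through rinsing, and our bait cuts itself in two. If ZU5 and UPA drifted apart, we could lose DPP9 for reasons unrelated to the surface we changed. However, the fragments normally remain associated, and M1184V favors cleavage in all three constructs. A substitution that disturbed processing or folding should show up in the gels, gel filtration or thermal shift, although GST will contribute its own melting transition.

We might worry more that the full complex contains a second, freed UPA fragment, which our preparations may supply unevenly. But ZU5 contacts DPP9 directly on the intact FIIND, and that is the contact we are probing. We also aren't claiming to measure stoichiometry or inflammasome repression. Reading the gel should be straightforward, since DPP9 at roughly 100 kDa runs well clear of uncleaved fusion near 60 kDa and both cleavage products. Sticky DPP9 would appear on the GST-only beads.

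Could 10 µM DPP9, helped by the dimeric nature of both GST and DPP9, hide a modest loss of affinity? It could, but lowering the concentration risks losing the parent signal on Coomassie. Our question is whether capture falls under these conditions, so an unchanged band would still be a reportable answer, without proving that the residue is irrelevant. A titration would spend scarce protein on a question we haven't asked. Time looks tight but workable, because the cloning is done and the three variants can be expressed in parallel.

We should go ahead as written. The likeliest sources of a false reduction are already covered, and three independent preparations are a good use of the money.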